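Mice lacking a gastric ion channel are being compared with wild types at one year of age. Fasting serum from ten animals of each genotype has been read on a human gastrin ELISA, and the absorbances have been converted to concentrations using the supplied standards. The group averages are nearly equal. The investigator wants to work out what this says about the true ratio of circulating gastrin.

Dividing the group averages assumes that readings are proportional to mouse gastrin, which human standards cannot establish. Suppose reading = rG + b, where G is true gastrin, r is recognition and b is background. A doubling then appears as (2rG + b)/(rG + b), which approaches one when background dominates. Human spikes bypass r, and b can dilute linearly.

Therefore, alongside those checks, vary G biologically by running known hypergastrinaemic mice and matched normals. Calculate exp(mean ln high − mean ln normal). If this falls far below expectation, switch to a mouse-validated radioimmunoassay. This mechanism is unproven, but the check works regardless.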